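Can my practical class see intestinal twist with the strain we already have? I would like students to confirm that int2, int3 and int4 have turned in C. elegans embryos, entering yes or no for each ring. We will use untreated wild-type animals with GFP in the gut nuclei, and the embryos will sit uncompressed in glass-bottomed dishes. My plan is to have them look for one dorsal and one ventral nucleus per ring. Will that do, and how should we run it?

Best answer: Yes, that will do. Nuclear scoring causes trouble in unc-6, unc-40 and madd-2 mutants, where a ring can have dorsal and ventral nuclei even though its membrane outline shows defective rotation. That has been seen, although there is no figure for how common it is. Your class will have untreated, uncompressed wild type, and in their int2, int3 and int4, those nuclear positions do accompany rotation.

I would run the session like this.

1. Mount the embryos as planned, and time the session so that they reach 393–441 minutes of development while the students are at the microscope. Keep the stages closely matched so that the groups can pool their counts.

2. Collect a confocal stack through the full depth of the anterior intestine. Muscle movements begin at about 409 minutes, so keep acquisition quick and set aside any stack in which the embryo shifted.

3. Have students establish the anterior end and the dorsal and ventral sides from the embryo's anatomy. The top of the image need not be dorsal.

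4. Identify the rings by counting back from the pharynx. The first ring has four cells, and int2, int3 and int4 are the next three pairs.

5. Make a transverse projection of each pair. Enter yes when one nucleus lies dorsal and the other ventral, and keep unreadable rings separate from those marked no.

6. Tally the embryos with three yes entries. Most should qualify, so warn students that an occasional incomplete embryo is normal. If only a few qualify, recheck staging and orientation.

The worksheet will tell students whether each ring has turned. It will not show which way the ring travelled, but your exercise doesn't ask that. Go ahead with your existing strain and score the nuclei.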